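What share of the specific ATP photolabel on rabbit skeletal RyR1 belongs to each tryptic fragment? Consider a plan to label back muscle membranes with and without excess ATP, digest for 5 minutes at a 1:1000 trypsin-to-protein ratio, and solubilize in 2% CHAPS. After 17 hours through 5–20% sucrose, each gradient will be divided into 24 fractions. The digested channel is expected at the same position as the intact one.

Begin with the label attached before centrifugation. Let T(i) be the competable signal on fragment i in the digest applied to the gradient. Spinning distributes it among 24 fractions and a pellet.

If a proportion p(j) of fraction j is loaded, and detection is linear, that fraction contains

S(i,j) = [signal without competitor − signal with competitor] / p(j),

for matched amounts of starting protein. Assuming complete recovery,

T(i) = sum of S(i,j) over all fractions and the pellet.

The peak holds only r(i) × T(i), where r(i) is the proportion retained there. A share calculated from the peak is therefore

r(i) × T(i) / sum over all fragments k of [r(k) × T(k)].

These shares are all correct only if retention is equal for every fragment. Under these conditions it is not. Most of the heavily labeled 70-kDa C-terminal fragment stays higher in the gradient, while the other labeled fragments appear in an unmoved peak. That region is undercounted even though partly overlapping pieces remain.

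The procedure follows from needing the missing terms.

1. Reserve solubilized digest to measure T(i) independently, and save all fractions and the pellet.
2. Run proportional loads of input, peak, pooled remainder and pellet on one gel, with their competitor controls. Load-corrected peak signal divided by input signal estimates r(i).
3. Locate depleted bands in individual fractions and identify them, for instance by N-terminal sequencing. The calcium pump carries ATP-competable label and sediments beside the shed fragment, so it must be excluded.
4. As a first attempt, estimate each share as its summed S divided by the sum for all RyR1 fragments.
5. Since recovery was assumed, compare the sums with the input, and their total with the label in equivalent undigested RyR1.

Base the reported shares on the whole gradient, and state the recovery beside them.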